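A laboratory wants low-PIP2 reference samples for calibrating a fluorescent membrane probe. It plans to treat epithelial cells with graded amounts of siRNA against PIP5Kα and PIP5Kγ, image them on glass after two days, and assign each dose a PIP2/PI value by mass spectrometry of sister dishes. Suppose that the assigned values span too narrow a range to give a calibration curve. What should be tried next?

The calibration axis is one measurement divided by another from the same treated sample. Such an axis is trustworthy only if the divisor behaves as the correction assumes. Quartz sensors show how this can fail: dividing energy loss by frequency shift should cancel the number of tethered particles, but the signals scale differently, so a difference in amount looks like a difference in the particles.

Here the divisor, PI, is assumed to reflect only how many cells were extracted. Yet depleting both kinases can lower PI in living cells. That would compress the axis, making real PIP2 losses look compensated and a faithful probe look unreliable. More siRNA need not help.

The next step is therefore to examine PI against its internal standard alone, across identically seeded dishes with cell counts. If it shifts, the ratios cannot serve as abundances. Protein and other phospholipids may be too imprecise to substitute, in which case the samples' PIP2 changes should be recorded as undetermined. Rebuild the series with a pan-PIP5K inhibitor applied for about 30 minutes, titrating through the micromolar range and staying clear of its solubility limit. Calibrate against PIP2/PI only at doses where PI is shown to hold steady.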